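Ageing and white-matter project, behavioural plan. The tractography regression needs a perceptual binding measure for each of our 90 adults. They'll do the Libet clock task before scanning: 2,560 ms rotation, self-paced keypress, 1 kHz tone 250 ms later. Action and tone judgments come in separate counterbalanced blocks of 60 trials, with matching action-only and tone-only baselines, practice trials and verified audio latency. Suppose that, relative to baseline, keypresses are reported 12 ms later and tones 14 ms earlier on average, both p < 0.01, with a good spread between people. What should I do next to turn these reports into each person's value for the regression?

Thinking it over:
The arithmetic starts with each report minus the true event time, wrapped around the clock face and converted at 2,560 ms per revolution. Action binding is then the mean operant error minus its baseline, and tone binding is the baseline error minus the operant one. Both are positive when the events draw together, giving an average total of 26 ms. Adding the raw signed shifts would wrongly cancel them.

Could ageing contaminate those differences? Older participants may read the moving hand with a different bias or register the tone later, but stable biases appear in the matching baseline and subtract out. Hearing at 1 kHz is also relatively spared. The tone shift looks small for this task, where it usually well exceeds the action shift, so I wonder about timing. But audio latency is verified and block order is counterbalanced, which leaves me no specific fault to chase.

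What can go wrong in an operant block that cannot go wrong at baseline? There is a second event, so the participant can report the tone when asked for the keypress, or the reverse. Each such answer lands about 250 ms towards the other event and moves a 60-trial mean by roughly 4 ms. Three per block would give a total of 25 ms, nearly my whole effect. People making between none and six would span 0 to 50 ms, and a stable tendency to slip could even make the score look reliable.

This does not show that binding is absent, but a mean shift risks measuring how often someone confuses the events. I will therefore model each person's untrimmed reports before scoring them. With the action and tone distributions fixed from their baselines, I will fit a wrong-event mixture and compare it by AIC with a null model and a causal-inference model of perceptual attraction. I will take binding values from the perceptual fit, record the slip rates separately, and specify in advance that the regression is repeated without participants better explained by wrong-event reports.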